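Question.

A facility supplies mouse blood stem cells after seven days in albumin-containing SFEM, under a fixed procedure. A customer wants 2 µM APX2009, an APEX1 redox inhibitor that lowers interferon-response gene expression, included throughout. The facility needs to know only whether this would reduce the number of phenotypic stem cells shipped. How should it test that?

Model answer. Blocking one signal and counting the final population invites a familiar error, because a substitute signal can conceal a need. SFEM promotes differentiation and inflammatory cytokines that probably act as such a substitute. Calling the pathway dispensable would therefore require a test in low-inflammation polyvinyl alcohol medium.

However, the facility is making no such claim. Any compensation in the test will also operate in production, and a cell preserved that way still counts towards the shipment.

It should use its ordinary SFEM procedure. Divide each donor's cells between vehicle and 2 µM APX2009, feed them identically, and compare absolute stem cell numbers on day 7. Report the ratio as the effect on yield in that process.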